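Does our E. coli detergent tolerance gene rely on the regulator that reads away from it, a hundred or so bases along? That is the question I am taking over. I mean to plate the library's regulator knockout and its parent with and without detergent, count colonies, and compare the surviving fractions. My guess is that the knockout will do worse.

A hundred bases leaves little room. If the deletion also took the tolerance gene's promoter and start, that alone could reduce survival, and my counts could not demonstrate regulation.

I will sequence both cassette junctions and check what is missing on each strand. Any loss from the tolerance gene or its control region means reporting a combined disruption and building a tighter deletion within the regulator, with the intergenic DNA preserved. The plating, including a control for the cassette, waits until I have a mutant with the target verified intact.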